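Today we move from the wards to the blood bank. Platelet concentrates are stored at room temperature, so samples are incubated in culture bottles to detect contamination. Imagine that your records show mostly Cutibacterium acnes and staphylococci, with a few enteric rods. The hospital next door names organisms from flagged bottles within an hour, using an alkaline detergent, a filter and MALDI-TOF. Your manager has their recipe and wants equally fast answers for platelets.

The natural first move is to copy the recipe and, if a Gram-positive rod gives no answer, extract harder. After all, thick walls are difficult to open. But ask whether the cells ever reached the target plate. This buffer reportedly lyses C. acnes, and the material escapes during filtration. Formic acid cannot extract what has gone into the waste. Meningococci, with a very different envelope, often fail too. You cannot read buffer tolerance off a Gram stain.

The evidence is slim, comes from blood cultures, and is inconsistent across laboratories. You must therefore check it in your own material.

Begin by routing suspected C. acnes to anaerobic plates, inoculated with untreated broth, and identify the colonies. Treat detergent-free differential centrifugation and milder lysis as options awaiting validation.

Now comes the step that matters most. Seed every important species into bottles containing your blood product, with Escherichia coli as the positive control. Run their colonies too, to prove that the database knows them.

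The preparation you are testing, and will keep for tolerant species, takes 1 mL of broth and 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS at pH 11.7. Give it twenty pipette strokes, two minutes at room temperature, filtration and three washes. Duplicate spots each receive 0.5 µL of formic acid and, once dry, 1 µL of matrix.

Suppose one species keeps failing. Take equal blood-free portions, give one buffer and one saline, filter them and compare spectra. Cells retained with buffer, divided by cells retained with saline, gives relative recovery. Count under the microscope, because an intact corpse still gives a spectrum. If buffer alone fails, replace the chemistry instead of waiting longer.

Suppose failures are only occasional. Then look for thin spots, or for haemoglobin around 15, 7.5 and 3.7 kDa, which betrays poor washing when red cells are present.

Lastly, score each species separately against subculture, and always keep those plates. A mixed bottle usually gives you just one name.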